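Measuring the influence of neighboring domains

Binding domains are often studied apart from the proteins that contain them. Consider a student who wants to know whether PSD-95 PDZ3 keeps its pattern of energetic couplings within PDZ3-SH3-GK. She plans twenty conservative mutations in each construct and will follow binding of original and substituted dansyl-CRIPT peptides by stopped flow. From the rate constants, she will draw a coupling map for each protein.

She should draw each map at two peptide lengths. With six-residue dansylated CRIPT, the constructs give couplings of largely opposite sign. With fifteen native residues, couplings generally weaken, some strong ones vanish, and the maps grow more alike. A minimal peptide alone can therefore make a ligand-specific difference look like general rewiring.

1. Obtain N-terminally dansylated peptides covering CRIPT's last six and last fifteen residues. Use both even if their affinities match, allowing twice the measurements.
2. Make the glutamine-to-norvaline substitution at P-3 in each. Threonine to aminobutyrate at P-2 makes the longer peptide's kinetics too fast for stopped flow.
3. For every mutation, construct and length, measure four complexes: unchanged, protein mutant only, peptide variant only, and both changed.
4. Calculate Kd = koff/kon. Biphasic binding requires both constants from the same conformation. Pairing the fast phases is workable in PDZ3-SH3-GK, but needs confirming in other proteins.
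5. Calculate each coupling as RT ln[Kd(both) × Kd(unchanged) / (Kd(protein only) × Kd(peptide only))].
6. At each length, subtract the isolated coupling from the multidomain coupling. Combine independent errors as the square root of their summed squares, and replicate several complete cycles. With errors near 0.1 kcal/mol per coupling, differences below about 0.3 kcal/mol are unconvincing.
7. Compare the two sets of differences and identify those that persist.

Some contrasts do survive extension. Coupling still declines with distance in isolated PDZ3, while showing no apparent trend in the larger construct.

The length effect is established for one domain, ligand, dye and substitution. Its cause is less certain, since extension adds residues and also moves the dye away from the protein. This comparison neither separates those explanations nor identifies the physiological map.

One peptide would suffice if only that exact complex interested her. For her broader question, she should run both, attribute persistent differences to the neighboring domains for the ligands tested, and report the others as belonging to a particular peptide.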